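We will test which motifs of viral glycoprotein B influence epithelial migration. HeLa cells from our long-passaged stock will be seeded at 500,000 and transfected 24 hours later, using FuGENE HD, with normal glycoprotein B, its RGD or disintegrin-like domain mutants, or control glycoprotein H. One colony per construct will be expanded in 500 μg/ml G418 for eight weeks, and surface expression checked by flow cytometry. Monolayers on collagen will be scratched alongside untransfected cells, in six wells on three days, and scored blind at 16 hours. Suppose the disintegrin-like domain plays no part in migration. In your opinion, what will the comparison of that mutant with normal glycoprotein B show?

Consider the history of the cell that founds each of your lines. It comes from a long-passaged HeLa stock whose members already differ in karyotype, adhesion, growth and motility. It integrates the plasmid at a random site, survives G418 and spends eight weeks producing descendants that inherit much of its character. By the time you scratch, you are comparing the family of one cell with the family of another, and the construct is only one of their differences.

In a pool of many independent integrants, those peculiarities would partly average out. With one colony per construct, they are completely confounded with the mutation. Since the true effect of the domain is zero, a clonal difference only has to exceed your assay noise to mislead you. As a rough estimate, HeLa subclones could differ in closure rate by tens of percent, which your design should readily detect. Six wells on three days, scored blind, will measure those same two clones more precisely. The glycoprotein H line is just another clone, and the untransfected cells never passed through the bottleneck, so neither corrects the problem.

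The cells may also silence the transgene to different degrees during expansion. Your flow cytometry should reveal any substantial loss, so that worries me less, but matched surface expression does not mean matched underlying motility.

I therefore think the mutant and normal glycoprotein B lines are likely to close at different rates, perhaps reproducibly and significantly, even though the domain plays no part. The direction is unpredictable, and they could match by luck. To test the domain, use independently derived pools sorted for similar surface expression, or several clones per construct with the clone as the unit of replication. Inducible expression would also let each line serve as its own baseline. With those designs, the mutant should behave like normal glycoprotein B.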